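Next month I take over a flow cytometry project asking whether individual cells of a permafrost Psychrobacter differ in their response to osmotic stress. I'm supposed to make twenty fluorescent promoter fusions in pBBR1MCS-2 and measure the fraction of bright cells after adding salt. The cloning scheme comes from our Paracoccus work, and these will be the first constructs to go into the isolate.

What stands out is that the backbone was chosen for Paracoccus and has never been in this Psychrobacter. Its broad host range isn't enough to justify twenty constructs. It serves well in strain D2, yet fails in certain others, although the evidence there amounts to anecdote and labs' results conflict.

I'll spend about six days on a triparental mating with the empty plasmid, using LB at 22 °C: one day for recipient growth, two for mating and three for selection. If a neighboring group has pPS-BR, which adds a native Psychrobacter replicon, it goes in the same run. I need clean no-donor and no-recipient plates, plus plasmid recovered from colonies that really are my isolate.

Plasmid-free cells could pass for nonresponders in the cytometer. Retention of the shuttle is an open question too, so whichever vector I use, I'll replica plate after unselected growth and keep the experimental cultures on kanamycin.

The fusions can wait for that test. I'll stay with pBBR1MCS-2 if it establishes and turn to pPS-BR if it doesn't.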